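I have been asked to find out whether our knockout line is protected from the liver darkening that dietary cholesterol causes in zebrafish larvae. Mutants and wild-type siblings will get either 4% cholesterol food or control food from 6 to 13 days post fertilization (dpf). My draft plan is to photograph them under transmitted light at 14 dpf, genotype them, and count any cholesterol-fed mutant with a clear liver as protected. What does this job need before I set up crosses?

Everything rests on what a clear liver means. At 14 dpf, roughly a quarter to a third of ordinary cholesterol-fed larvae have clear livers, whether they have just eaten or have fasted for 24 hours. I would be calling mutants protected even if the gene did nothing.

So I need a 48-hour fast, with scoring at 15 dpf. By then nearly all cholesterol-fed livers are dark, while equally fasted controls stay clear. Doubling the cholesterol won't save me that day, because even 8% leaves about a third of livers clear in fed larvae.

I'll feed 4% added cholesterol by weight twice daily, prepare the control food identically without it, and record the time of the last meal at 13 dpf. At imaging, I'll lock exposure and white balance, then divide each liver's mean gray value by that of neighboring muscle. Genotyping afterward keeps me blind. If mutants stay clear, I'll stain with Oil Red O before claiming they hold less lipid.

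I'm booking the microscope for 15 dpf and fasting all four groups for two full days.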